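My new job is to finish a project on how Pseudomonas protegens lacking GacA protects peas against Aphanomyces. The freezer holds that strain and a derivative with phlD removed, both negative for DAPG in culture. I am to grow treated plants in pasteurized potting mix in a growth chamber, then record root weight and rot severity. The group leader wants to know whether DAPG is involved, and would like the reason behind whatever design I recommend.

I need one more strain, with phlA deleted in frame from the same GacA-deficient parent. Although phlA leads the cluster, it acts after phlD, helping convert phloroglucinol to DAPG. Both freezer strains retain that step.

How firm is my reason? The agar behavior is established: supplied phloroglucinol restores DAPG and inhibition, requiring phlA but not phlD. It is also known, for one strain in pasteurized mix, that protection withstands losing phlD and weakens without phlA. That the bacteria pick up phloroglucinol in pots is only a possibility. The phlA strain could instead colonize badly or carry another mutation.

I'll compare all three on plants. I'll also measure DAPG and inhibition on potato dextrose agar with 50 µg/mL phloroglucinol, including solvent plates and plates with the compound but no bacteria. If only the phlA mutant loses protection and resists rescue, I'll complement it, count root populations and assay the mix for both compounds.

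I'll tell the group leader that we should build this strain before giving any verdict on DAPG.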